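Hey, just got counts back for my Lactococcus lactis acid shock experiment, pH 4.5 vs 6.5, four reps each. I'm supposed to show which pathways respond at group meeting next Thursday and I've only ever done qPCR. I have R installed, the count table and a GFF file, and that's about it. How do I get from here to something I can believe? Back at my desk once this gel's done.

Use DESeq2 to find the responding genes, then fgsea for pathways. Four replicates is a good design, and this should take about two days. Install both, plus rtracklayer and KEGGREST, through BiocManager.

Start with raw integer counts and a sample table in the same order as the columns. Follow the DESeq2 vignette's quick start with pH 6.5 as the reference and the design ~ condition, or ~ culture + condition if you split each culture between treatments. Remove rRNA and tRNA genes, and keep genes with at least 10 reads in four samples.

Before reading results, run plotPCA on the vst-transformed counts. Samples should separate by pH. If one strays, check its label and depth before considering dropping it. Call genes at adjusted P below 0.05. The log2 fold change reads like minus delta delta Ct.

Your GFF probably lacks pathways, so import it with rtracklayer for gene names and fetch your strain's pathways with KEGGREST. Mismatched identifiers are the usual snag, as KEGG often uses the old_locus_tag field. If your strain isn't listed, run its proteins through eggNOG-mapper. Give fgsea all retained genes, ranked by DESeq2's stat column, with set sizes of 5 to 200.

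For a reality check, look at groESL, dnaK and the clp genes, the arginine deiminase genes and gadCB. These are plausible acid responders, though strain and medium matter. Falling ribosomal genes probably reflect slower growth. Check the leadingEdge genes behind each hit too, because one operon can carry a whole pathway.

For Thursday, show the PCA, a volcano plot, the top pathways' enrichment scores and a heatmap of their genes across all eight samples. If annotation eats your time, the top 30 genes in each direction, grouped by operon and function, make a perfectly good talk. When the gel's done, start the installs and check that your count table's identifiers match the GFF.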